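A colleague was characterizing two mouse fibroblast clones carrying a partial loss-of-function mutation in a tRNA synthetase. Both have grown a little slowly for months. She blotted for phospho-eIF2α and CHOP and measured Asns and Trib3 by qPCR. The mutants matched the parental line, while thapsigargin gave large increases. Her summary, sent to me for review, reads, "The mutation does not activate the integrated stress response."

Blots and target transcripts are the usual test, but they can all stay flat during weak, chronic activation, possibly because feedback dampens them. Thapsigargin shows only that a large response is detectable. The summary should say that these markers were unchanged and low-level activation remains possible.

She should measure ATF4 translation. Transduce each line, at under 50%, with a red fluorescent protein behind ATF4's two upstream open reading frames, plus GFP on a separate copy of the same promoter. Sort identically. Treat with vehicle or the pathway inhibitor ISRIB, starting at 500 nM for 24 hours and titrating for fibroblasts. Record at least 5,000 single cells per sample by flow cytometry on four days. Divide each median per-cell red/GFP ratio by that day's parental vehicle value.

Activation is supported if both clones reproducibly exceed 1, and both ISRIB and wild-type synthetase bring them back toward parental levels. She should exclude falling GFP as the cause and test whether ISRIB affects mutants more than parental cells. No fold-change cutoff is established.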